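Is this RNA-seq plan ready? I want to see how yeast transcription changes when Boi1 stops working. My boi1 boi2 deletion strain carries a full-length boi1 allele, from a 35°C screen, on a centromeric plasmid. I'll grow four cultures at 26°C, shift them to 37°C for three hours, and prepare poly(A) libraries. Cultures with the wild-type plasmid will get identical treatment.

Best answer. Heat-shock transcripts are what most readers will warn about, but your matched wild-type cultures account for those.

I'd question inactivating something under harsher conditions than those that define its defect. Extra stress can trigger compensation, restoring the function you meant to remove. Your mutant might then retain working Boi1, and a short list of changed genes would wrongly suggest that losing it hardly matters.

Heat sensitivity doesn't always increase with temperature. Several full-length boi1 mutants fail on plates at 35°C yet grow at 37°C, possibly because more PI(4,5)P2 becomes available to their weakened PH domain. Whether recovery occurs within three hours in liquid needs checking.

Before making libraries, shift mutant and control to 35°C and 37°C, measuring the temperature inside a spare flask, and follow growth for several generations. Keep the allele on its plasmid. Harvest under the condition that stops the mutant while the control keeps dividing, which will probably be 35°C.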